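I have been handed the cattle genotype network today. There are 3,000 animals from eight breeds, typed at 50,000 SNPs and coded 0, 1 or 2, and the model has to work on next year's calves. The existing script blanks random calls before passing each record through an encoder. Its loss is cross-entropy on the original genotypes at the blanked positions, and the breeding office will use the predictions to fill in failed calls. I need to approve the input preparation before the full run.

Is blanking enough here? It falls short when a contrastive encoder learns population structure by matching two views of one individual. The exact calls left visible may let it identify the animal without learning much ancestry. For that job I would make unflagged one-allele changes the main corruption.

But this loss scores the hidden genotypes themselves. There are no paired views to match, and the output we want is the value at each missing marker. Accurate neighboring calls carry the linkage information needed to predict it, and they will be available in the calves too. Scrambling them heavily would damage the very evidence the model should use. Blanking reproduces the task it will face.

I will keep the masking as written, with missing as a fourth input state and the loss restricted to hidden calls whose true values are known. For validation, I will hold out animals, hide known calls in patterns resembling our array failures, and compare the predictions with the originals, broken down by breed and allele frequency. The run can go ahead.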